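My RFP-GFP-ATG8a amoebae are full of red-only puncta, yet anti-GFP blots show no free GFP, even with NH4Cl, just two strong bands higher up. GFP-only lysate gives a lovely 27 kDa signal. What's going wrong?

Probably nothing: the lower of your two bands is most likely your cleavage product. In Dictyostelium treated with NH4Cl, this reporter can lose ATG8a and leave RFP-GFP in one piece, with no detectable free GFP. Red-only puncta show that it reaches acidic compartments, where GFP is quenched, and your GFP-only control shows that the antibody and transfer work.

The fragments can vary with construct and treatment, so there are three explanations to consider, likeliest first:

1. Cleavage leaves GFP attached to RFP. The intact fusion should run near 70 kDa and RFP-GFP near 54 kDa, whereas GFP-ATG8a would be near 41 kDa. The quickest test is to size your bands and probe with anti-RFP, including untransformed cells to exclude nonspecific bands. Both bands should react, while anti-ATG8a, if you have it, should recognise only the upper one. Then divide the RFP-GFP signal by the sum of both bands on the anti-GFP blot, and compare that fraction between identically treated strains.

2. GFP is released but rapidly digested. Dictyostelium lysosomes are very acidic, so mammalian NH4Cl doses may do little, while too much prevents cleavage altogether. Try 0, 50, 100 and 150 mM, added twice, two hours apart, and harvest at four hours. Red puncta turning yellow confirm that the pH has risen, though many stay red at 100 mM.

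3. The lower band forms during preparation. These lysates are rich in proteases, and boiling can split RFP at its chromophore. Lyse directly in SDS sample buffer with protease inhibitors, heat immediately at 70°C for ten minutes, and see whether the band fades.

Before treating any fragment as a flux readout, check that it drops in an atg1 null expressing the same reporter. The red-only puncta should largely disappear too. An atg12 or atg16 null also works, but these still form some autolysosomes, so a weaker band may remain.

If no fragment depends on autophagy, keep the tandem for imaging and use GFP-PgkA or GFP-Tkt-1 for blots, with the same NH4Cl titration. These cytosolic cargoes are established cleavage reporters in Dictyostelium, and free GFP is the right readout for them. Cover the full-length band during long exposures so that it doesn't swamp faint free GFP.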